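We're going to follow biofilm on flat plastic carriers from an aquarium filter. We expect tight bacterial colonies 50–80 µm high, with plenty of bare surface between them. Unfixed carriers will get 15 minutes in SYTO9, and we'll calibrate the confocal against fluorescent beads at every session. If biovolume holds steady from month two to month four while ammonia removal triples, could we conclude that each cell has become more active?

Instrument drift is the obvious objection, but your bead calibration covers that.

My concern is that you would infer an amount from a probe added to the outside of an intact structure. A probe reports only the part it can visit, and that fraction may shrink over time. In cultured T cells, surface antibody staining for the receptor TIM-3 can drop while total protein increases, because so much is stored inside.

Your colonies could hide cells from the dye much as those T cells hide receptor from the antibody. You would underestimate the later population, and credit individual cells with work really done by greater numbers.

So that result wouldn't establish higher activity. Comparably sparse, thin drinking-water biofilms can contain clusters with only their outsides stained, probably because the dye penetrates badly, and biovolume can remain level through a four- to tenfold gain in cells. That is grounds for testing your carriers, though it doesn't prove they share the problem.

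At both ages, examine vertical slices through the biggest colonies for dark middles. From a measured piece of each same carrier, remove the biofilm by sonication and scraping, check that it has dispersed, and count the cells. If counts rise while colonies look hollow, use counts in place of biovolume when calculating removal per cell.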